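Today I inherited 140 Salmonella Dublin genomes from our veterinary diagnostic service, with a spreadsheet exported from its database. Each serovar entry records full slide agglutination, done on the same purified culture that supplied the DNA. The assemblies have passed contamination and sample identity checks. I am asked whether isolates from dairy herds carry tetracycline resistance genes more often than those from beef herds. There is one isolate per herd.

Before using the spreadsheet, I should ask where its serovar names came from. If they were a repository's precomputed predictions, I would rerun the typing, because stored calls can differ from a local run of the same software and let a related serovar into the set. If that relative were commoner in one herd type, it could distort my comparison.

These names came from antisera, though, on the cultures that were sequenced. The database merely holds the bench result. There is no stored software prediction to reproduce and no conflict for an antigen-gene tree to settle. I'll accept all 140 as Dublin.

So the job is the ordinary one. I'll screen every assembly with AMRFinderPlus, using one version and one set of thresholds, and score each isolate for any tetracycline resistance gene. For each herd type I'll divide carriers by isolates, then report the difference with a confidence interval and Fisher's exact test. Each herd appears once, so repeated sampling needs no adjustment. I'll note that diagnostic submissions may not represent healthy herds.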